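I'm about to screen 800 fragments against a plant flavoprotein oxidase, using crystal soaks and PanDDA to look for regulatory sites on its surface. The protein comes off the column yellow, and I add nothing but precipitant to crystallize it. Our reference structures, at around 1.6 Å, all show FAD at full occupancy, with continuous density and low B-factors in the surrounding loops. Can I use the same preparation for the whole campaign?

Yes, keep the preparation as it is. Crystallizing an enzyme without added cofactor can be a problem when the site is left empty and its loops become disordered, giving PanDDA many false events. Your oxidase brings its own FAD through purification, and your structures already show a full site with ordered loops. You therefore have the cofactor-bound form, and the surface sites you want do not require that pocket to be free. Scale up the current condition, soak the library and run your normal analysis.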